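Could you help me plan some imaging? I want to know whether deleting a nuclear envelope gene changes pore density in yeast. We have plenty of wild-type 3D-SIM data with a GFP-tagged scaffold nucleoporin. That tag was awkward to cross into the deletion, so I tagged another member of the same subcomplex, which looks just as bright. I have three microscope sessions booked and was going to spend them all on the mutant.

Give part of every session to wild type carrying your new tag. Counts differ reproducibly between tagged nucleoporins, and neither equal brightness nor a shared subcomplex makes them interchangeable. Against your archive, a marker offset would look like a deletion phenotype.

1. Make the wild-type strain with exactly the nucleoporin and fluorophore used in the mutant.
2. Grow independent cultures for each session. Image the mutant, the new wild type and the old wild type together. The two wild types reveal the offset's direction and size.
3. Select one cell cycle stage, keep detection settings fixed, and divide each count by its nuclear surface area.
4. Divide each mutant density by that session's mean for the new wild type. Report the ratios from all three sessions, since even one marker varies between replicates.

If the new tag gives lower counts, that alone doesn't make it defective. The cause of these offsets is unknown, and the evidence is limited to fission yeast and one pipeline, so rely on your own side-by-side measurement.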